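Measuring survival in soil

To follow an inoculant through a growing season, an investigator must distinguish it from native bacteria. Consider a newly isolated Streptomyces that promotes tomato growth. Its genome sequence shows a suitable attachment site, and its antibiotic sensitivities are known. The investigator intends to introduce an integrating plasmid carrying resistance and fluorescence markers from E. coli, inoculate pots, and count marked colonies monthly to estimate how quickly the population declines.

The survival curve depends on obtaining a marked strain, and the mating agar can determine whether one appears at all. The customary soy flour mannitol agar (SFM) may support growth without producing exconjugants, while casein starch agar succeeds. The cause is unknown and the evidence is limited, so compare them from the outset.

1. Prepare casein starch agar from 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7. Grow the isolate on this, SFM and ISP4 for seven days at 30, 35 and 40 °C. Harvest the best-sporulating culture.
2. Pour both SFM and casein starch mating plates, plus any medium that sporulated better, all with 10 mM MgCl₂. Sporulation is not a proven guide to transfer.
3. Prepare two donors. Nonmethylating ET12567/pUZ8002 helps where methylated DNA is restricted. Elsewhere, S17-1 can outperform it more than tenfold.
4. Heat spores for ten minutes at 50 °C, then pregerminate in broth for two hours at 37 °C. Combine 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donor cells. On each medium, include a plasmid-free donor mating, which should produce nothing resistant.
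5. After 14–20 hours at 30 °C, overlay with antibiotics at levels checked for the isolate, for example 50 µg/mL each of nalidixic acid and apramycin, calculated over the whole plate volume. Incubate for at least ten days.
6. Transfer shiny, creamy or nonsporulating colonies to selective agar without added magnesium or calcium. These salts can reversibly disguise exconjugants as contaminants.
7. Calculate frequency as exconjugants per recipient colony-forming unit, but choose conditions by colony count when only a marked strain is needed.
8. If spores disappoint, use unheated, homogenized young mycelium with 60 mM CaCl₂.

Before inoculating pots, amplify both integration junctions and show that the empty attachment site is gone. Check fluorescence against the wild type, since hyphae can autofluoresce.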